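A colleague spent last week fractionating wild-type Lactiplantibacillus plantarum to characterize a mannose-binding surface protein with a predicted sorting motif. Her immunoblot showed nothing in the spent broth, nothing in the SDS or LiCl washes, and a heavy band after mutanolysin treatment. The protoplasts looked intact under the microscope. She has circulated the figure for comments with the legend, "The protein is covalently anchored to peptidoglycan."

Repeat the fractionation beside a sorting-motif mutant or a strain with no sortase genes before claiming anchoring. A protein that is merely trapped or firmly bound can survive both washes and emerge when the wall is digested, even without sortase. Intact protoplasts only argue against lysis.

For both strains, keep the broth and treat separate aliquots with buffer, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), and mutanolysin in 0.5 M sucrose with protease inhibitors. Equalize loading by optical density times culture volume. Include a target deletion to validate the antibody and a known non-covalent binder to validate the washes.

If the mutant loses protein to the broth or washes, report motif-dependent or sortase-dependent anchoring, even if its digest band remains strong. If the strains look alike, test purified walls after boiling in SDS, or seek the peptidoglycan-linked peptide by mass spectrometry.

Meanwhile, the legend should read, "The protein is tightly wall-associated, consistent with sortase-mediated anchoring, although strong non-covalent binding remains possible."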